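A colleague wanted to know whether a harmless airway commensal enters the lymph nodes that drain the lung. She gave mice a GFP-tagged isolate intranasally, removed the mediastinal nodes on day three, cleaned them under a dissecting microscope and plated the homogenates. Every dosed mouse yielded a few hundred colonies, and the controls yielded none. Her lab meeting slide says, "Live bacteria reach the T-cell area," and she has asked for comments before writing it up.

Count the bacteria in each anatomical compartment across entire stained node sections before keeping that headline. Even a carefully cleaned node retains its capsule and bits of lymphatic vessel, and organisms lodged there could account for all of these colonies.

The original nodes are gone, so she needs new day-three animals, some for plating and some for sectioning with the surrounding tissue left in place. Sections from several depths should be stained with CD3, B220 and DAPI and tiled at about 40× out past the capsule. For every mouse, she should record intact bacteria in outside tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones, then calculate the share in lymphoid tissue.

With so few organisms, a handful of empty sections would mean little, and she may have to cut through the whole node. Tissue from mice given the untagged isolate will help distinguish GFP from autofluorescence.

Intact cells in the CD3-rich zone, backed by positive plates, would support her headline. For now, the slide should read, "Viable bacteria were recovered from nodes and attached tissue."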